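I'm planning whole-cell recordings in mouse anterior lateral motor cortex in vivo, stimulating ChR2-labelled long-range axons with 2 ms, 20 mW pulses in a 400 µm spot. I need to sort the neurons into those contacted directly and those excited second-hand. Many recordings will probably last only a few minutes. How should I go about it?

An EPSP alone doesn't prove contact, so use your longer recordings to calibrate the brief ones. In this preparation, early EPSPs survive 1 mM topical TTX and later ones disappear. Confirm spike block, call the survivors connected, and compare their pre-drug latencies (light onset to 10% of peak) with this area's 5 ms cutoff.

Survival without 4-AP is less certain, so retest several lost responses with 100 µM added. Drop it if none returns, and otherwise calibrate with both drugs. Once the groups separate, work drug-free under the same light, inferring a connection below 5 ms.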